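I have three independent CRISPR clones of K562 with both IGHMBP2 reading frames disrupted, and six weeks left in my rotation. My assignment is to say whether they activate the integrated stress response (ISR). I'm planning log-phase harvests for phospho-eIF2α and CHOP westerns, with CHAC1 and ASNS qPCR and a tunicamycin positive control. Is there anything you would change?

Start making ATF4 reporter lines this week. Your markers should respond to tunicamycin, but they miss the small increase in ATF4 translation readouts that accompanies IGHMBP2 loss in K562.

Use a lentivirus encoding mApple after the two ATF4 upstream open reading frames (uORFs), with EGFP driven separately. Transduce fewer than half the cells, sort clones and parent with the same gates, and check induction using 250 nM thapsigargin overnight.

Next, expose all four lines to vehicle or the ISR inhibitor ISRIB, at 500 nM for 24 hours. Record at least 4,500 cells per tube on four days, and normalize median mApple/EGFP to the day's vehicle-treated parent. Because the parent also responds somewhat, test genotype by treatment on log ratios. In parallel, introduce IGHMBP2 fused to TagBFP, or TagBFP only.

Watch for declining EGFP. If only green moves, require the gap to vanish with a uORF-mutant reporter before invoking ATF4.

Tell your supervisor the result fits a mild ISR if drug and rescue each significantly shrink the knockout excess. Otherwise, present the ratios without assigning a pathway.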